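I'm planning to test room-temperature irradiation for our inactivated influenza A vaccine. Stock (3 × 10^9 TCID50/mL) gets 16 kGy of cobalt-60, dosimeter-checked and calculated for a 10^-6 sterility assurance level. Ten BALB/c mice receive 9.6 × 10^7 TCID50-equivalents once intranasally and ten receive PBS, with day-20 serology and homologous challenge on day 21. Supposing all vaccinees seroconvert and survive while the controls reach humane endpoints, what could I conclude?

I picture a virion sitting in liquid during irradiation. Its RNA takes direct hits, and radicals from the surrounding water add damage that freezing would have suppressed. It cannot repair anything while it waits. Its proteins suffer too, but a single lesion can disable the genome while most of its hundreds of haemagglutinin spikes remain recognisable.

Could it still replicate on reaching the nose, making this a live immunisation? The calculation implies roughly 15.5 logs of killing per millilitre, or about one per kGy, which is plausible for unfrozen influenza. Each mouse receives about eight logs, leaving a margin of more than seven. For even one infectious unit per dose, the virus would have to be about twice as resistant as calculated. With the delivered dose verified and a curve appropriate to this liquid and temperature, I think that unlikely. Damaged virions might complement each other within a cell, but at this dose nearly every segment should be hit, so sustained infection also seems unlikely. Nor do I need replication to explain protection, since so much whole virus supplies ample antigen and innate stimulation.

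I would conclude that one intranasal dose of this room-temperature-irradiated preparation is immunogenic and protects BALB/c mice against otherwise lethal homologous challenge at three weeks, and I would credit the inactivated vaccine. Routine serial passage in cells or eggs should document inactivation for the batch. The result would not establish sterilising immunity, durability, cross-protection or superiority over frozen irradiation.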